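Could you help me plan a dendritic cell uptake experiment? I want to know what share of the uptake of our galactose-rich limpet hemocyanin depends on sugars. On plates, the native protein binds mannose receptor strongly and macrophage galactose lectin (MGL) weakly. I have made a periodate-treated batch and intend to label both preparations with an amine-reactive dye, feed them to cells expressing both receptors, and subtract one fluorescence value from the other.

Test the treated batch against each receptor before using cells. I expect mannose receptor binding to fall and MGL binding to rise. Periodate spares residues without vicinal diols, including 3-substituted galactose, and may uncover them, although that explanation is unproven. Your cells could exchange one uptake route for another, making the subtraction understate sugar dependence.

1. Compare native, mock-treated, and PNGase F-digested protein on plates beside a periodate dose series. Expect digestion to leave MGL binding about the same. It also leaves some glycans behind and can separate subunits, so include dissociated, undigested protein.
2. If MGL binding rises, run other Fc-tagged receptors on that batch and MGL on an oxidized nonbinding glycoprotein. Confirm that the gain survives aldehyde reduction and is suppressed by EDTA and free GalNAc.
3. Measure dye incorporation for each preparation. Oxidized protein may label poorly, which would imitate reduced uptake.
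4. Estimate each receptor's contribution using native protein with blocking antibodies or competing sugars. After background correction, calculate 1 − (blocked uptake / control uptake).

Describe the oxidized batch as partially modified, and do not use it as your zero.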